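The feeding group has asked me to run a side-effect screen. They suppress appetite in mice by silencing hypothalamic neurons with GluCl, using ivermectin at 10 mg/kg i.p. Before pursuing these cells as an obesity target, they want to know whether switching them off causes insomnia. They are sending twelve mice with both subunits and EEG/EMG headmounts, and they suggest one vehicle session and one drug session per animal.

Their design could get a good target dropped. At 10 mg/kg, ivermectin alone can keep mice awake at the expense of NREM and REM sleep, so I could blame the cells for the drug's insomnia. It could also conceal sleepiness caused by silencing.

I need matched mice carrying only the β subunit. After a day of baseline, I will give them 5 mg/kg and record for at least two days, accepting the dose only if no state shifts and the confidence intervals rule out meaningful sleep changes. There is probably little room below that, as 2.5 mg/kg may be ineffective. Support for these doses is sparse and may not extend to feeding neurons, so I will check day-two silencing electrophysiologically in two-subunit mice.

Both groups will then receive vehicle followed by ivermectin at a fixed circadian time. For each light and dark phase over four days, I will subtract the controls' drug-minus-vehicle change from the two-subunit change and test the group × treatment interaction. That is the number the feeding group needs.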